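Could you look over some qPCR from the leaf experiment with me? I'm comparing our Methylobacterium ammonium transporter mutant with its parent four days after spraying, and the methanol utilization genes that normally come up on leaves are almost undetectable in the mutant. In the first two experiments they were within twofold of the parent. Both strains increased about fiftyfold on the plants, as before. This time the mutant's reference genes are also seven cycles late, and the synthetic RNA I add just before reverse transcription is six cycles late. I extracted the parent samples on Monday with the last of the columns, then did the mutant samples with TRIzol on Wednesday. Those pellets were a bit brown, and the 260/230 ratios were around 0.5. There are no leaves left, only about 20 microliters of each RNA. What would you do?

My best bet is that the mutant RNA is inhibiting the reverse transcription or PCR. The spike goes in after extraction, so its six-cycle delay can't reflect biology or poor recovery, and it explains nearly all of the reference gene shift. Brown pellets and low 260/230 ratios suggest leaf polyphenols plus guanidine or phenol carryover. Your samples are probably recoverable.

1. Test dilution first. Use 1 to 2 µL of a couple of mutant RNAs to make 1:5, 1:25 and 1:100 dilutions, then reverse transcribe with the same amount of spike in each. Include a parent RNA and spike in water. If the spike returns toward its normal Cq, you have confirmed inhibition. If it recovers fully and the targets are measurable, dilution may be all you need.

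2. Otherwise, clean up half of each RNA, trying one sample first. A low-volume silica column with an extra ethanol buffer wash and a 10 to 15 µL elution removes salts and phenol. If color or inhibition persists, use an inhibitor removal column designed for polyphenols. Ethanol precipitation with sodium acetate, glycogen and two 75% ethanol washes is a fallback, although brown material often comes down too.

3. Put the parent RNA through the same treatment and rerun everything together, with no-RT controls because TRIzol often carries DNA over. Aim for spike Cqs within about half a cycle to one cycle of the water control.

4. If the spike recovers but the references remain several cycles late, check for low yield or degradation on a Bioanalyzer or TapeStation. Gene-specific RT primers can help with scarce template.

I wouldn't normalize away the current delay, since inhibition affects assays unequally. Even after rescue, strain is confounded with extraction method, so treat this run as supporting evidence. If a large difference survives, repeat the plants and extract both strains together before believing it over your first two experiments.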